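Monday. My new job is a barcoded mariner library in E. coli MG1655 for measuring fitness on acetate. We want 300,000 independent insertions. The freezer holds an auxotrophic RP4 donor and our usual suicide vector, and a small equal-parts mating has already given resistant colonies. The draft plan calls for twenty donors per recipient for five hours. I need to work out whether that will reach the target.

The vector map shows no entry-exclusion gene. At twenty to one, recipients will keep being engaged after they have received the transposon, and many could die. I could add donors and finish with fewer mutants. The main change must be to deliver trbK, so that each recipient protects itself.

First, I will build a cassette of a few hundred bases containing RP4 trbK with an E. coli promoter and ribosome-binding site. It has to ride on the DNA that crosses over.

Second, I must choose its position. Inside the transposon is the established option, but permanent expression might skew acetate fitness or hinder later RP4 matings. A backbone copy should act briefly and then disappear. That is unproven, so I will make both.

Third, MG1655 has EcoKI restriction. I will remove its sites or use a donor that methylates them, and check for CRISPR targets. A cell that destroys the vector makes no TrbK and still faces the donors.

Fourth, I will mate both constructs and their parent at 1:1, 10:1 and 20:1, three times each, with identical recipient inputs for five hours. Recipients incubated alone will be my reference. I know of no editing evidence beyond 10:1, so the highest ratio needs particular scrutiny.

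Fifth, I will withhold the donor's supplement and plate with and without the transposon antibiotic. Survival equals viable recipients after mating divided by viable recipients in the reference. A donor-dependent drop that trbK reverses indicates lethal zygosis. I will decide on edited cells per mating, since their share of the survivors conceals killing. If losses continue, I will cut the ratio or the time.

Finally, with survival secure, I will vary transposase expression, because shielding alone might only keep yield level. I will accept an improvement once sequencing shows more unique barcodes.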